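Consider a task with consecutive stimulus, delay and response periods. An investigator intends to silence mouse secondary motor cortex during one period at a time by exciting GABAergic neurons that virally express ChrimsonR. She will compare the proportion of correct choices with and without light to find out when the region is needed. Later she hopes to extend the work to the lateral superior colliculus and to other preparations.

**1. Which pulse rate should she choose for cortex, and why?**

She should choose 10 Hz, which completely suppresses neighboring neurons. A higher rate seems safer, but it cannot improve on complete suppression, and it leaves inhibition that outlasts the light. If that inhibition reaches the delay, a deficit arising there could be wrongly assigned to the stimulus period. She should deliver 2 ms pulses of 635 nm light at 2 mW, measured at the patch cable tip, after at least two months of expression.

**2. Can she carry those settings over to her later experiments?**

She must set the rate region by region. The lateral superior colliculus needs 20 Hz at the same width and power, because slower trains silence it only partly. Both settings are established for local firing in awake Vgat-IRES-Cre mice with high-titer virus and 200 µm fibers. Another region or opsin, weaker or transgenic expression, light through the skull, or cells far from the fiber would call for her own recordings.

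**3. How should she find the rate for a new preparation?**

She should record with an optrode in awake animals whose expression matches the behavioral cohort. She interleaves no-light trials with trains at 5, 10, 20 and 40 Hz, each as long as the task period, collecting about 20 of each and allowing full recovery between them. She excludes cells excited by light, since their spikes mask suppression. She then compares firing during and after each train with no-light firing. Lingering inhibition calls for a lower rate, and spikes returning between pulses call for a higher one. If no rate avoids both, she adjusts power or pulse width. The recordings reveal whether inhibition lingers, though not why. She adopts the lowest rate that gives full silencing with prompt recovery.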